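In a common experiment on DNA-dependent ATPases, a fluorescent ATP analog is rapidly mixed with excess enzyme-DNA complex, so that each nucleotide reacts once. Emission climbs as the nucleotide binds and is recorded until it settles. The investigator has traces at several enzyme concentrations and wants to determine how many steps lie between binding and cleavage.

Assigning one step per visible phase can leave the mechanism a step short, as the signal's origin shows.

Consider fast binding, slow isomerization, then fast cleavage and product equilibration. After binding, the added fluorescence is fT × ΔFT, the triphosphate's bound fraction times its enhancement. At completion it is fD × ΔFD, the equivalent for diphosphate. Everything between waits on isomerization, so one exponential connects these levels:

A ≈ fD × ΔFD − fT × ΔFT.

This vanishes when fD/fT = ΔFT/ΔFD, however real the isomerization. With enzyme in excess, fD ≈ [E]/([E] + Kd), so preserving a rise calls for a diphosphate Kd well beneath the mixed enzyme concentration.

Accordingly, determine koff/kon for every candidate's diphosphate. Among hydrolyzable analogs that bind several times faster than they isomerize, take the one with the tightest product. Use as much enzyme as is practical, at least four to five times the nucleotide.

The scheme also makes cleavage share the isomerization rate, so timing cannot order them. Persistence of the phase with correspondingly labeled ATPγS, shown to remain uncleaved, supports isomerization coming first.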